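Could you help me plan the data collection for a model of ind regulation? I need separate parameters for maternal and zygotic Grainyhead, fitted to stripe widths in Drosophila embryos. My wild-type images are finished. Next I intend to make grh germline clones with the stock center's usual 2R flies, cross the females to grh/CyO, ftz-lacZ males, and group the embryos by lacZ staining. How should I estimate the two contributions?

Both estimates depend on changing how you obtain and classify the embryos.

First, drop the usual 2R ovoD stock. That chromosome is lethal over grh alleles, presumably because the insertion damages grh, so you would have no mothers. Raise hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae and heat-shock them at 37°C for one to two hours, two days running. Mate the virgins to GFP-free males, then select GFP-negative embryos by hand before fixing. These come from the mutant clones.

Second, do not group by lacZ yet. The ftz reporter may be undetectable once maternal Grh is gone. Up to half of your supposed nulls could then carry the balancer, which would shrink the apparent zygotic effect. The cause is uncertain, but you can check whether the expected half of your selected embryos stain.

Estimate the maternal term by comparing clone embryos from wild-type fathers with stage-matched controls. Fit the zygotic term only after validating a marker in clone embryos. Failing that, present widths from heterozygous fathers as a distribution of unknown genotypes. Confirm the effects with an independent allele.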